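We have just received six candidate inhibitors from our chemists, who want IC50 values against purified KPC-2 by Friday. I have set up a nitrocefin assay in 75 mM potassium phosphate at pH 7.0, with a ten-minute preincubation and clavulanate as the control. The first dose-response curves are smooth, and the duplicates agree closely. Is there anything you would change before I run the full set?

Most people would fit those curves and report them, but phosphate is itself a competitive inhibitor of KPC-2 (Ki about 7 mM). At 75 mM it can inflate IC50 values severalfold while leaving the curves smooth. Rerun everything, including clavulanate, in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, keeping phosphate from stocks under 0.5 mM. To check for interference, measure nitrocefin saturation curves in 10 to 100 mM buffer, balancing ionic strength with NaCl. If Km climbs while kcat holds, the buffer is competing.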